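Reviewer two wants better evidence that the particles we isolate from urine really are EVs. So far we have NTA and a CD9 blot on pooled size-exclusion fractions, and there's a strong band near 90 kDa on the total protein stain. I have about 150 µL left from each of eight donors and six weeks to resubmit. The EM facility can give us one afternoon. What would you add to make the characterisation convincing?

I'd add negative-stain TEM, a broader marker blot and a direct check of that 90 kDa band, which is very probably uromodulin. It commonly co-isolates from urine, and its presence doesn't mean you lack EVs.

- Reserve about 10 µL per donor for TEM. Prepare glow-discharged grids with uranyl acetate beforehand, and image a pool plus three or four donors, taking wide fields and close-ups. Uromodulin will appear as filaments.
- Use about 60 µL each for blots, testing antibodies on a small pool first. Add TSG101 and ALIX or syntenin as internal markers, and CD63 under non-reducing conditions. Cut membranes to save sample.
- Probe for uromodulin, albumin and calnexin, with urine and cell lysate as positive controls.
- Use about 10 µL each for NTA before and after 1% Triton X-100, with a detergent blank. A large fall supports membrane-bound particles.

Keep the remainder for repeats, and pool donors if the bands are faint. Book the microscope for week two or three so that there is time to recover from poor grids.

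If uromodulin obscures the images, treat an aliquot with DTT to break up the filaments and wash it, accepting some loss. I wouldn't re-purify everything. If TEM fails, CD9 bead capture with CD63 detection is a useful fallback. Map your response to MISEV2023 and acknowledge the co-isolated uromodulin.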